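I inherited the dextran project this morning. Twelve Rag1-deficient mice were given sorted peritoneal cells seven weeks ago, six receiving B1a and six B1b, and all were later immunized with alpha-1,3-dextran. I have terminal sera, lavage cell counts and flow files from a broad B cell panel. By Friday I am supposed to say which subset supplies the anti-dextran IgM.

My first instinct is to compare cages, but cage cards only record what went in. B1a recipients can end up carrying both subsets and match the B1b group for that reason. Dividing by total B cells would conceal this too. The evidence is slim and other labs' findings conflict, so I need to look in these mice.

I'll gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells, then divide them by CD5 using the staining control and wild-type lavage. Each subset's fraction of live cells, multiplied by the live lavage count, gives me two numbers per mouse. Those get plotted first.

After checking total IgM for reconstitution, I'll plot anti-dextran IgM against each number, calculate Spearman correlations and look within groups. With six mice each, I'll stay descriptive. Titers rising with B1b numbers in both groups would implicate CD5-negative cells, unless total B1 number does just as well. If the phenotypes held, I can simply compare groups.

I'll also ask about splenic ELISpots and unimmunized recipients, since responders can migrate and lose CD5. These stains cannot establish ancestry.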